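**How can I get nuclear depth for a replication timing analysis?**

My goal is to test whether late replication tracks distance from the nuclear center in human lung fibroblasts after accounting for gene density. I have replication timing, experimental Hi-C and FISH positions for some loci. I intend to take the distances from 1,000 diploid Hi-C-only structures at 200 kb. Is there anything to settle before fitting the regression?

**Best answer**

Yes, settle your interchromosomal cutoff, because routine denoising near 1% could distort those distances. With simulated fibroblast input, models like yours need the combined restraint of rare contacts: keeping probabilities down to 0.002 restores reference radial positions, but 0.008 fails.

Real maps are noisier and the same gain isn't established, so build both versions. Lower only the interchromosomal cutoff, in stages, letting each converge, and hold everything else constant. Reserve your FISH positions for evaluation, then feed the regression the distances from whichever version agrees with them better.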